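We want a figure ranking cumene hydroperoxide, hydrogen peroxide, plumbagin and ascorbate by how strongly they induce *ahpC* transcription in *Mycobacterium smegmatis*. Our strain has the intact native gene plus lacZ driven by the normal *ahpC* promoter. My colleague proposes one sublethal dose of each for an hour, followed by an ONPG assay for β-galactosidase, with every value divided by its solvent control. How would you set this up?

I would build the figure around mRNA. In *M. smegmatis*, cumene hydroperoxide does raise this reporter's activity, but by less than it raises the transcript. Your other three agents each lower the activity of existing β-galactosidase during an hour in extracts of this bacterium. Whether those three also depress the reading inside cells is an open question, and if they do so unequally, your ranking would mix induction with loss of signal. Dividing by solvent controls cannot correct that.

If you hope to keep the ONPG assay for any agent, take it through the following steps.

1. Make an extract from untreated reporter cells. Incubate portions for one hour with each planned dose or its solvent, then assay them with agent-only blanks. If activity falls, move to mRNA for that agent, or try a lower dose and repeat the test.
2. For agents that leave activity intact, treat at least three independent cultures. Take enzyme and RNA samples from the same treated and control flasks. This catches problems with enzyme production, which an extract cannot show.
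3. Measure lacZ mRNA by quantitative RT-PCR. Choose a reference transcript that holds steady under every agent, and run controls without reverse transcriptase to look for contaminating DNA.
4. Work out ΔCt = Ct(target) − Ct(reference), where Ct is the threshold cycle. When efficiency is near perfect, the fold change is 2^(ΔCt control − ΔCt treated).
5. Set that beside the fold change in background-subtracted activity per milligram of protein. Accept the enzyme for that dose and time only if the two agree and the replicates are tight enough to reveal a gap that would change your ranking.

With four agents, the simpler route is to apply steps 3 and 4 directly to native *ahpC* mRNA from three independent cultures per treatment. AhpC protein need not rise by the same factor, but your question is about transcription, so rank the agents by the native transcript.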